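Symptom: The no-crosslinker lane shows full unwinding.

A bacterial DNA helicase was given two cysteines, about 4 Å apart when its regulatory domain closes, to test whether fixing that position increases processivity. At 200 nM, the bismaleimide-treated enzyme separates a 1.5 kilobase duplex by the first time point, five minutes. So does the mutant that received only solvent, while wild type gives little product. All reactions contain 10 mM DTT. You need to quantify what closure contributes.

The first instinct is to blame crosslinker carryover and repeat the control with a clean aliquot. Expect the same result. At this distance the cysteines can join in a disulfide that traps the closed state, and 10 mM DTT is not necessarily enough to undo it. Your control is probably locked. Even if only half of it is, equally effective locks and additive activities would limit apparent stimulation to twofold.

1. Time the solvent-only sample as you would an activated enzyme. Cover 10–500 nM and take several points in the first minute. At 40 base pairs per second, your duplex would take under 40 seconds after loading. Long, blunt DNA may need single-stranded DNA binding protein.

2. Remake the crosslinked sample from thoroughly reduced protein, adding bismaleimide immediately after removing reductant. The reagent needs free thiols.

3. Run both mutant preparations and wild type through a fresh DTT series of 0, 10, 25, 50, 100 and 150 mM. A disulfide is indicated when the solvent-only lanes lose product while the DTT-resistant crosslinked enzyme keeps working. Fading across all three sets suggests nonspecific inhibition.

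4. Divide solvent-only activity by crosslinked activity, and select the smallest dose and shortest pretreatment that bring this ratio to its floor. As a first guess, use 100 mM for 30–60 minutes at room temperature and pH 8.

5. Measure the effect of closure with that dose present in both reactions. Diluting into ordinary buffer may restore the lock. If high DTT spoils the assay, use a matched single-cysteine mutant, or cap the reduced thiols and use that mutant to test whether capping is harmful.

6. Stop a final reaction with acid, alkylate in denaturant and run a nonreducing gel beside oxidized and reduced standards.

Inhibition may appear only past about 50 mM. That expectation comes from one helicase whose disulfide was mainly inferred, so let your own series set the dose.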